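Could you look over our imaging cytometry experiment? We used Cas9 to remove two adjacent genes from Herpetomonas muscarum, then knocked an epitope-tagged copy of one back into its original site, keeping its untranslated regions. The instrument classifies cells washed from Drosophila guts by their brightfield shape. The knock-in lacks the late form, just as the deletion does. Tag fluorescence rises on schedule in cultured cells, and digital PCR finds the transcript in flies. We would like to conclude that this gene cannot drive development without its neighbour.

That conclusion could blame the gene for a construct that makes no detectable protein in flies. Regulation is largely post-transcriptional, so neither fluorescence in culture nor a precise RNA count establishes protein expression in the gut. Evidence for this failure comes from one Leishmania locus, and its frequency is unknown, but your instrument can check your line.

1. Restore the intact locus, preserving order and spacing, with the same tag and ideally the same copy number. Confirm that it rescues.
2. Feed this line, the knock-in, the deletion and wild type to flies in parallel.
3. Collect gut cells when the protein normally appears, including before development diverges if it appears that early.
4. Stain for the tag, running cultured knock-in cells at identical settings. Set the background gate on gut-derived deletion cells.
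5. Within each brightfield shape class, compare intensity, location and the positive fraction against the whole-locus line.

Your conclusion holds if expression matches. If a normally positive class is negative, suspect the construct. If that class never forms, missing protein could either explain the arrest or follow from it. Both outcomes leave sufficiency unresolved.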